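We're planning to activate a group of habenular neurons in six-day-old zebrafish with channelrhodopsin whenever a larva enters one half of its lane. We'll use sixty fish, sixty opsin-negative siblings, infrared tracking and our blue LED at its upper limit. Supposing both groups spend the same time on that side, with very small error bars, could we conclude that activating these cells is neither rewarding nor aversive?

You would be inferring a whole response curve from its endpoint. That works when more input reliably gives at least as much output. With feedback, or a stimulus that has several effects at once, a curve can bend back or cross zero, leaving an uneventful endpoint.

Your blue light both drives an interconnected circuit and is visible to the fish. In flies, optogenetic effects can disappear at high intensity, and activation effects on preference can reverse direction. This is known for very few neurons and has no established explanation, so in zebrafish it is a reason to check. The risk is that you would call cells neutral when gentler activation makes fish seek or avoid that side.

All you could write is that no effect was detected at that irradiance and that a contribution remains possible. Small error bars don't make it conclusive. To say more, add 1, 5 and 20 percent of maximum, each with its own opsin-negative siblings and unchanged pulse timing. Measure irradiance in the lane and check swimming. Compare genotypes at each dose, correcting for multiple tests, and test whether the difference depends on dose. Then confirm any effective setting in a new clutch and report all four.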